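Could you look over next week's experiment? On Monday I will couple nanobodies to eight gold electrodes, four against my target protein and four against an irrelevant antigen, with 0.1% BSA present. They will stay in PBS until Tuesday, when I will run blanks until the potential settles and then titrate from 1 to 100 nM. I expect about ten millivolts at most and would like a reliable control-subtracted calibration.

Change Monday night: put all eight electrodes in 10 nM lysozyme in 1× PBS at 4 °C. Even with BSA blocking, proteins that rinse off can shift a control's potential. Settled blanks will miss this, and subtraction will make it look like part of the binding response. Overnight lysozyme can suppress the shift while sparing target recognition, provided you are not assaying lysozyme or egg residues. The evidence is narrow, so titrate a spare untreated control too. Before subtracting, check that treated controls stay within blank noise and the sensing electrodes still respond.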